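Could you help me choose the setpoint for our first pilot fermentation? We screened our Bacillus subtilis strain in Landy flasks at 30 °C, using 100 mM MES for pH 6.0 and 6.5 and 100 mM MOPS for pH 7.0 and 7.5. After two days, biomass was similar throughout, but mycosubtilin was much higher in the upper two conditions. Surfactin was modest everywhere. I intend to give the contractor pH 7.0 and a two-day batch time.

Your titers jump exactly where your buffer changes. At 100 mM, MES can depress lipopeptide output, leaving around a sixth of the mycosubtilin obtainable with MOPS at the same starting pH. You may therefore be discarding your best setpoint.

Before briefing the contractor, rerun all four conditions in triplicate with 100 mM MOPS as the sole buffer. Its slightly looser hold on pH is worth tolerating. Add an unbuffered control and a MES set at pH 6.5. That last comparison matters because the effect is not established across strains.

Leave the batch time open too. Surfactin may do most of its accumulating after day two, whereas mycosubtilin can decline in stationary phase. Follow both, along with biomass and pH, every 12 hours for three days, or longer if either is climbing.

Shortlist pH and harvest time together, reading titers against the measured pH curves. MOPS is weak at 6.0, so expect extra acidification there. Finally, confirm your choice in a bench reactor with automatic titration, which needs neither buffer.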